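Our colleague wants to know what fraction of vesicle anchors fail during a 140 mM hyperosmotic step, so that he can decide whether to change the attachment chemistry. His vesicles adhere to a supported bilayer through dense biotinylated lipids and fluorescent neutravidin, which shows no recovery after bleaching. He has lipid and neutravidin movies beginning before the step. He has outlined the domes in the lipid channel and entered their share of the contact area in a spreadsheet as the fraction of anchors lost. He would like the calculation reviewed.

Most people would begin as he did, reasoning that immobile anchors beneath a dome must have snapped. However, bleaching reports only thermal motion. A growing blister stretches bonds, creating a steep chemical potential gradient that drives them intact toward close contact. Dome area can therefore be large with almost no anchor failure. He should redo the analysis as follows.

1. Confirm that blisters are expected. The osmotic pressure jump ΔΠ must exceed roughly c√(k·kBT), with bond density c, stiffness k and thermal energy kBT. For these bonds, 140 mM is ample and may lift up to about half the patch.

2. Predict the linker image. Expect dark holes without prominent rims, in a patch that expands mostly by the blister area. With bonds conserved, the surrounding brightness scales as initial area divided by remaining adhered area. A lack of brightening therefore does not show loss.

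3. Predict their location. Fractional penetration from the edge scales as √(D/(RKΔΠ)), where D is solute diffusivity in the gap, R is patch radius and K is membrane water permeability.

4. Predict their size and spacing, which scale as √(αz/K), with Darcy water mobility α and gap height z. Crowding lowers D and α, so he should look for small, closely spaced peripheral holes. Both scalings have only qualitative experimental support.

5. Make the deciding measurement. Match holes to lipid domes, then sum background-subtracted linker intensity over the whole adhered area, following its expanding outline. Correct for bleaching using unshocked contacts. Estimate the lost fraction as 1 − (corrected total after/total before).

A steady total supports displacement and gives no reason to change chemistry on account of early blistering. A falling total suggests breakage. Conservation has been checked in few vesicles, so he should verify it in his own. He should assess later frames separately, because over several to tens of minutes blisters may bud and bonds on supported bilayers may break.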